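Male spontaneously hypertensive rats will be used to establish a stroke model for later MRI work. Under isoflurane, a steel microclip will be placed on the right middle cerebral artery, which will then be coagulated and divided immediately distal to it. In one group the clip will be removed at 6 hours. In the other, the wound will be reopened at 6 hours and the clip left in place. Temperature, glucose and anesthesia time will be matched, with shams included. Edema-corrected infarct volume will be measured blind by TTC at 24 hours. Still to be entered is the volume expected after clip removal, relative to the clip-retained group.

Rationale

The expected volume depends on what removing the clip changes for the cortex supplied by the artery. A smaller infarct would require both a return of blood flow and tissue still capable of using it. Spontaneously hypertensive rats have poor collateral supply and develop their infarcts quickly, so little salvageable cortex would be expected at 6 hours. That alone would limit any benefit, although it would leave open the possibility that late reperfusion worsens swelling or causes hemorrhage.

Both possibilities, however, assume an open vessel beyond the clip. Here the artery is coagulated and divided immediately distal to it. Removing the clip admits blood only to a short, sealed stump, and the downstream territory remains dependent on the same collaterals as before. Both groups therefore undergo permanent occlusion. A branch trapped within the jaws could reopen, but with the division so close to the clip, this would be an occasional surgical accident rather than a group effect.

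The clip itself could matter through local pressure or through injury during retrieval. Traction might tear the stump or bruise the adjacent cortex, but a properly coagulated end should hold, and such damage would be small beside the cortical infarct typical of this strain. Reopening the wound in both groups, with temperature, glucose and anesthesia matched, removes the other likely sources of a systematic difference.

The steel would distort MR images and could matter for the later imaging work, but it has no bearing on TTC staining. By 24 hours the lesion should be well demarcated, and edema correction with blind measurement leaves little reason for the readout to favor either group.

The value to be entered is a volume equal to that of the clip-retained group, a ratio of approximately 1.0, with differences confined to ordinary variation between animals. Confidence is high because the prediction follows from the anatomy of the operation. The removal group should be described as permanent occlusion with clip retrieval.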